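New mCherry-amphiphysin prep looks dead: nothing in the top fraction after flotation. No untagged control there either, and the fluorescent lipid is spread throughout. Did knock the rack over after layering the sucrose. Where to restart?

Restart at the gradient, with the same prep. The knock almost certainly mixed the layers: the lipid never collected at the top, so neither protein could have either. This run says nothing about whether the prep is active.

1. Set up fresh reactions with mCherry-amphiphysin, the untagged control and tagged protein without liposomes. About 1 µM protein and 0.5 to 1 mM lipid for 15 to 30 minutes is a reasonable start. Pre-spin the proteins to remove aggregates.
2. Use the usual gradient, or bring each sample to 30% sucrose, overlay with 25% and finish with a thin layer of buffer. Layer beside the centrifuge and check for sharp interfaces.
3. Spin at about 240,000 g for an hour in a suitably rated swinging-bucket rotor, with gentle braking.
4. Check that the lipid fluorescence is concentrated at the top before running a gel, then load equal proportions of each fraction.

If the lipid is still spread out, remake the sucrose solutions and check the spin settings. If it floats without either protein, check the liposomes' acidic lipid content and keep salt around 100 to 150 mM. The new prep is only suspect if untagged floats and tagged stays behind, in which case check for proteolysis on a gel and aggregation by gel filtration.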